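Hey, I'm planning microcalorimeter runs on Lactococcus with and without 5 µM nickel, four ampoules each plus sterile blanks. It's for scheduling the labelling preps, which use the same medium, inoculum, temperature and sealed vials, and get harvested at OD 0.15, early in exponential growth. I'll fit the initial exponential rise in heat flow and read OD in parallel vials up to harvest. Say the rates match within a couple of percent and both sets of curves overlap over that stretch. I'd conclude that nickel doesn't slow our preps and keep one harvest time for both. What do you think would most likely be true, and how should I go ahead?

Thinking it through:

Can the calorimeter see the stretch that matters? At OD 0.15, I estimate about 0.05 g of dry cells per litre. Fermenting cells at that density should release tens of microwatts per millilitre. A microcalorimeter resolves around a microwatt or better. So I expect several usable doublings before harvest, provided the ampoules have settled thermally by then.

Could heat flow hide slower growth? It tracks metabolism, and stressed Lactococcus can keep fermenting while making less biomass. But the parallel OD readings test that directly. Could matching rates hide a longer lag? That would shift one curve sideways, and you are supposing that they overlap.

What about acid or oxygen? This much biomass means only a few millimolar lactate, which a normally buffered medium absorbs. Nickel might behave differently once the pH falls, but that comes after your harvest. Dissolved oxygen may run down in a sealed vial. However, the organism mainly ferments, and the preps use the same sealed conditions.

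Might the medium bind most of the nickel? Yes, since amino acids and peptides would far outnumber 5 µM of metal. That could well explain the lack of an effect. It would limit a general claim about nickel tolerance, but your preps use that same medium.

How much would a two percent rate difference cost? Over five doublings of about 45 minutes, it comes to four or five minutes. That is roughly seven percent in OD, or about 0.01 at harvest. I would not schedule around it.

Most likely, then, nickel at this dose really does not slow your preps appreciably up to OD 0.15. Given the results you describe, I would be confident in that reading. Run the comparison as planned and keep one harvest time for both.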